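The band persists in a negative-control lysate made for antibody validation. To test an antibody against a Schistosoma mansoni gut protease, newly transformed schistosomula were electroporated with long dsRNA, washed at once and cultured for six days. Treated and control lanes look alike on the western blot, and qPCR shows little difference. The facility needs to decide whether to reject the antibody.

The target was probably never depleted. These larvae need continued contact with long dsRNA, most likely to ingest it. Pulsing and washing yields about 0–15% gut knockdown and roughly 50% in tegument, while soaking usually passes 75% in both.

Remake the lysate from about 400 unpulsed, newly transformed worms held for six days in 1 ml of medium containing 30 µg/ml dsRNA. Wash only at harvest. Because reports from different laboratories conflict, confirm depletion by qPCR and protease activity against an irrelevant-dsRNA control before judging the antibody.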